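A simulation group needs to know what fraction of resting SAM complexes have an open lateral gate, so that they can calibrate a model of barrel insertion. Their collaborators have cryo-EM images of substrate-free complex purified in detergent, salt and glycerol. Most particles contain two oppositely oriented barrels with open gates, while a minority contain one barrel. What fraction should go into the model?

Most people would count open gates. However, extraction lets barrels pair artificially through their gate strands. If a fraction d of barrels is paired and open, and unpaired barrels open with probability p, the count gives d + (1 − d)p, which approaches one as pairing increases.

Estimating p therefore calls for lowering d. Discarding pairs wastes particles, so repurify with 200 mM arginine from solubilization through affinity elution, omitting it during size exclusion. Verify enrichment against untreated material by blue-native PAGE, exclude residual pairs, and report p as an estimate in detergent.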